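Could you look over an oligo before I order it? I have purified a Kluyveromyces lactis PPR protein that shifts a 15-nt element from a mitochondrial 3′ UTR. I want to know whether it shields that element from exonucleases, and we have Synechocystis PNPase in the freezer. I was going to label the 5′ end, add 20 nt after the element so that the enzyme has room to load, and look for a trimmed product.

Order it with just 0–1 nt after the complete element, ending in a 3′ hydroxyl. Given room to load, PNPase may push your protein off and consume everything, so a real site would look unprotected. Even 8 nt or so could allow that.

Leave trace labelled RNA with about 1 µg protein in 15 µL on ice for 20 minutes. Then add 0.2 µg PNPase, with magnesium and phosphate at 2 mM each, for 30 minutes at 25°C.

You should see no trimmed product. Instead, divide the remaining full-length signal by that in a protein-only lane. Partial survival counts, provided that it grows with protein dose, BSA gives none, and a matched nonbinding RNA is destroyed. If nothing survives, check that this exact oligo shifts.

Save the boundary for a second experiment, using yeast Dis3 and flanks of about 9 nt upstream and 12 nt downstream.

This advice has a narrow basis and other labs' experience is mixed, so run your original design alongside to see whether the tail matters for your protein.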